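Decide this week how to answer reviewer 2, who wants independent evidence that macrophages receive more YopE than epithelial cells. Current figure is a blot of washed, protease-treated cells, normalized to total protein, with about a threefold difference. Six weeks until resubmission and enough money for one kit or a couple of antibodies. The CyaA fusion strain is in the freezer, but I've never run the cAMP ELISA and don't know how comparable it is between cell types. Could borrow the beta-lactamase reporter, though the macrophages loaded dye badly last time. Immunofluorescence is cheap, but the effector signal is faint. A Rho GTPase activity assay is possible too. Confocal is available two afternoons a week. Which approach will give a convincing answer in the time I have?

Use the CyaA strain and spend the money on the cAMP ELISA. It is quantitative and independent of your blot, and it needs host calmodulin, so it reports cytosolic delivery. That matters because YopE inside phagocytosed bacteria also survives protease, so greater uptake by macrophages could contribute to your threefold difference.

- In weeks one and two, verify the strain and pilot your existing MOI at 30, 60 and 120 minutes. Lyse in 0.1 M HCl, or as the kit directs, and test several dilutions.
- Alongside, count internal and external bacteria per cell under your blot conditions, since total CFU pools them. Borrow a Yersinia antibody and stain before and after permeabilizing, in different colors. If the band tracks internal counts, call it cell-associated YopE.
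- In weeks three and four, run three independent experiments at a time point before the plateau. Include uninfected cells and, if obtainable, the fusion in a yopB mutant.
- For comparability, use IBMX in both cell types to limit cAMP breakdown, and report cAMP per cell and per milligram of protein. Forskolin checks cAMP recovery but doesn't calibrate CyaA.

Budget the wells first, since one plate holds only about 40 samples in duplicate. Look for agreement in direction rather than exactly threefold, and be ready to soften the claim if the gap disappears.

If the pilot fails, borrow the beta-lactamase reporter and load with 2.5 mM probenecid at room temperature, since macrophages pump out the dye. Failing that, blot digitonin-soluble fractions with a bacterial cytoplasmic marker, though this is less independent. Skip YopE immunofluorescence and the Rho assay, because faint staining and differing GTPase baselines won't convince this reviewer.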